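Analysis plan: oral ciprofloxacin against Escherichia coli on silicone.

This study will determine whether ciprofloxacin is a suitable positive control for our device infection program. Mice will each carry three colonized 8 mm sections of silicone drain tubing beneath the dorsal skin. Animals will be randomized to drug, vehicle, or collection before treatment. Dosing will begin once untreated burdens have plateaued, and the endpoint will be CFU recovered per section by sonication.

All sections will be halved longitudinally before inoculation and implanted with the exposed channel downward, in direct contact with tissue. Whole sections have no flow and become obstructed by tissue and immune cells, which probably limits antibiotic entry. Their protected bacteria would enter the count and bias the treatment effect toward zero, and no later calculation could reliably correct this. The surgeon will therefore verify orientation and spacing in every arm before closure. Position and plugging will be recorded at retrieval.

The mouse will be the unit of analysis, represented by the average log10 CFU of its implants. Log reduction will equal the vehicle group mean minus the ciprofloxacin group mean. We will claim killing only if treated burdens also fall below pretreatment burdens.

Because the benefit of halving is poorly quantified and may depend on the drug, a negative result will prompt a comparison of whole and halved sections before any inference of tolerance. The experiment will be repeated on separate occasions, and conclusions will be restricted to biofilm exposed to tissue.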